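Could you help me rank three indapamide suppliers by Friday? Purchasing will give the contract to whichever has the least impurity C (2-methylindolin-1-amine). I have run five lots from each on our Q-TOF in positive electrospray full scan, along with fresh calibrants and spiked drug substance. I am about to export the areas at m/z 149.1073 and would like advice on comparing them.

Export m/z 147.0917 as well, in its own ±0.003 Da window. Impurity C readily drops two hydrogens and can show up chiefly there, so your planned trace could make all three suppliers look spotless.

Accept only peaks at the calibrant's retention time, since its aminoindole degradant has exactly that lower mass too. Quantify on 147.0917 and treat 149.1073 as optional corroboration. That preference is thinly documented, so let signal-to-noise in your spikes have the final say. Then compare supplier means and lot-to-lot spread, reporting undetected lots as below the detection limit.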